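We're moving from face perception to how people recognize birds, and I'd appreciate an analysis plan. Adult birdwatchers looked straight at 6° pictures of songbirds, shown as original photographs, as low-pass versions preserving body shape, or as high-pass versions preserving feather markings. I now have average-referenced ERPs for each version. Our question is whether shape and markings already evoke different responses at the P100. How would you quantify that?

I would score every version at PO7 and PO8. Small, central high-pass faces can flip the deflection negative at the customary O1, Oz and O2, and feather detail might too. Face findings are mixed and birds are an extrapolation, so examine each version's polarity at those five locations, since merging versions can bury a flip. Keep locations that peak positively throughout.

Then find local maxima within one window enclosing all three peaks, running beyond 140 ms where necessary. Accept a clear high-pass peak whether it comes sooner or later, larger or smaller.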